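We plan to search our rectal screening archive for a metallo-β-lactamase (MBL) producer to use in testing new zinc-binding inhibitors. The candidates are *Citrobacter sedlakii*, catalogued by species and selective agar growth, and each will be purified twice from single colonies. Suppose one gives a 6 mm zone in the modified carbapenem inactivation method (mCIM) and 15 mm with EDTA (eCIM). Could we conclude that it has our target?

**Best answer:** A mixed culture is the usual worry with archived stocks, but two rounds of purification should deal with that.

The harder problem is that your evidence for the target comes from a mass of intact cells. A poor catalyst can clear its substrate when there is enough of it, and a treatment that harms the cells supplying it can look like specific inhibition.

Here the meropenem disk meets about 500 times the cell density used for an MIC, and nothing in your catalogue establishes resistance. A susceptible strain might destroy the drug in one tube and succumb to drug plus EDTA in the other. You could then discard good compounds for failing against a zinc enzyme that was never there.

So those zones wouldn't establish your target. *C. sedlakii* carrying only SED-1, a chromosomal class A serine enzyme, can be positive in both tests. Suppression of the cells is a possible explanation, and nobody knows how often this happens.

Get carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR first. Next, run the mCIM with imipenem, with and without relebactam, including serine and MBL controls. Zone recovery with relebactam supports a serine enzyme, whereas an unchanged zone fits an MBL or a poorly inhibited serine enzyme such as OXA-48. Don't reject a candidate on low MICs and negative PCR alone, because producers of the MBL IMP-27 can show both, along with ceftazidime-avibactam susceptibility. Complete the inhibitor comparison, and sequence any doubtful strain before adopting or discarding it.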